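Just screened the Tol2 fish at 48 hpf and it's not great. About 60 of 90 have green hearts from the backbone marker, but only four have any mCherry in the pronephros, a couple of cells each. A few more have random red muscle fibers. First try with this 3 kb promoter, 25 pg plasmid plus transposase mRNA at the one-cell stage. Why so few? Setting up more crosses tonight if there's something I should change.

Most likely this is ordinary F0 mosaicism combined with a weak or incomplete promoter. Green hearts in two thirds show that delivery works, and scattered muscle fibers are common ectopic expression. The pronephros is a small target, so four positives are encouraging, although a strong driver should give more.

For the next round, keep 25 pg of plasmid with about 25 pg of transposase mRNA from a fresh aliquot, checked on a gel. Inject into the cell itself as early as possible. More DNA mostly adds toxicity and ectopic expression. If you have a proven pronephric driver such as cdh17, inject it into siblings. Good labeling with that would implicate your promoter.

The other candidate is poor transposition, since unintegrated plasmid also lights hearts. If most hearts have only a few green cells, run an excision PCR on embryos at about 10 hpf and remake the mRNA if it fails.

Keep today's fish and look again at 3 to 4 dpf on a compound scope or confocal, because dim mCherry is easy to miss beside the yolk. Raise the four plus 30 to 40 with the most uniformly green hearts, as F0s without kidney signal can still give good lines. If F1s from three or more founders have green hearts but dark kidneys, try a longer fragment, conserved intronic regions or a BAC.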